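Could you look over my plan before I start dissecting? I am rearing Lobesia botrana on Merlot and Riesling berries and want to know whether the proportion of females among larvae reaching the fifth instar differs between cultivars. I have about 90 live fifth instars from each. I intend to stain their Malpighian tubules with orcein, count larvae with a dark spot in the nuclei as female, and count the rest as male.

Reading a spot as female and no spot as male is the standard rule, but at this stage it will undercount females. The spot is sex chromatin, formed from W chromosome copies. In L. botrana it is clear in third instars, yet tiny or absent in the highly polyploid nuclei of fifth instars, however good the stain.

Since your question concerns larvae that reach the fifth instar, sex them by their gonads. Look for testes or ovaries as you open each one, or rear them individually and sex the pupae. If you also stain tubules, inspect many nuclei and accept a consistent body as female, even a small one. A larva with no body and no identifiable gonads is undetermined.

For each cultivar, with F females and U undetermined among N larvae, report a female fraction between F/N and (F+U)/N. Keep unsexed animals in N, including any that die before pupation.

If you later want the ratio earlier in development, stain third instars alongside independently sexed controls of that age.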